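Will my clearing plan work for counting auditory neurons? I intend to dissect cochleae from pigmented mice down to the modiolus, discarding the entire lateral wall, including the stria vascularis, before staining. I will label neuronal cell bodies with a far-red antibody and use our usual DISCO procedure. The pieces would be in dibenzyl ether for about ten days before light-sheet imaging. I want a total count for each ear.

Go ahead with your usual DISCO procedure, taking most care to keep the whole spiral ganglion intact during dissection. Any piece you lose comes straight off your total.

There is a storage problem worth knowing about in intact, immunostained cochleae from pigmented mice. After more than one to two weeks in dibenzyl ether, almost all develop nonspecific fluorescence in the stria vascularis, seemingly from sitting so long in the solvent. It shows mainly in far-red and near-infrared channels and can be more intense than the staining. People with whole cochleae should therefore image within a week or clear in ethyl cinnamate.

Your strain, dye and ten-day wait would make me raise that, except that you discard the stria before staining. Whether that glow comes from a pigment change or from trapped dye, the tissue that shows it will not be in your tube.

Include your normal control without primary antibody, make sure each stack covers the ganglion from base to apex, and avoid counting a cell twice in adjacent planes. Keep your protocol and your booking, and count as usual.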